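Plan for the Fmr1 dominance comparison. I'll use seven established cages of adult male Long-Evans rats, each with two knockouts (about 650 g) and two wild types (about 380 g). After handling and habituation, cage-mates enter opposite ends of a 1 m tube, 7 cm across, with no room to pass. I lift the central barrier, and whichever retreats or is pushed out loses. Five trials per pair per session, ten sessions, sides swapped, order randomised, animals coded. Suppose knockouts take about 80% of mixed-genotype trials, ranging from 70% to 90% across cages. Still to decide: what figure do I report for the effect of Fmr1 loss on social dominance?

A tube win reflects social dominance only when both animals are comparably able to push and resist. Here the knockouts are 270 g heavier, about 1.7 times the mass of their opponents. A 650 g rat also nearly fills a 7 cm tube, making it hard to dislodge and perhaps less able to reverse. A difference of a few percent could reasonably be discounted, but this one could plausibly produce the entire 80% win rate.

Swapping sides and coding animals leave that advantage intact, and consistency across cages is expected because every cage repeats the same mismatch. Adjusting statistically for weight cannot separate the explanations when the genotypes do not overlap in size. Even if Fmr1 loss caused the extra weight, winning through bulk would not establish a change in social behaviour.

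No figure for the effect of Fmr1 loss on social dominance can be obtained from this design. The reportable result is that knockouts won about 80% of mixed-genotype trials, ranging from 70% to 90% across seven cages, with genotype fully confounded by weight. A dominance estimate requires age- and weight-matched pairs in a suitably sized tube, ideally supported by home-cage submission scoring. Contests between similarly mismatched wild types would show what size alone achieves.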